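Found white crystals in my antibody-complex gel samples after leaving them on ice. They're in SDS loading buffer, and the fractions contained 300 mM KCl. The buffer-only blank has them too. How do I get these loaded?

The crystals are almost certainly potassium dodecyl sulfate, which forms when KCl meets SDS, especially in the cold. Their presence in the blank fits this. Heat the samples at 70 to 95 °C for a few minutes, vortex, and load while warm. Holding them at 40 to 50 °C and taking out one at a time helps. Stay at 70 °C for nonreducing antibody samples to limit fragmentation. Don't spin out the crystals, as they can take protein with them.

If they return or clog the tip:

- Dilute two- to threefold with 1x loading buffer and rewarm, provided you have enough protein to see.
- Exchange some of the original fraction into Tris or HEPES with 50 to 150 mM NaCl using a desalting spin column, then add loading buffer.
- For dilute fractions, precipitate fresh material with 10% TCA for 30 minutes on ice, spin, wash twice with cold acetone and dissolve in 1x loading buffer. If it turns yellow, add a little Tris base.

Run the gel straight away at room temperature, starting at about 80 V. The salt may distort lanes, so load equal volumes and put similarly salty loading buffer in the empty wells.

Next time, keep samples off ice once the SDS is in, or use NaCl in the column buffer if the complex tolerates it.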